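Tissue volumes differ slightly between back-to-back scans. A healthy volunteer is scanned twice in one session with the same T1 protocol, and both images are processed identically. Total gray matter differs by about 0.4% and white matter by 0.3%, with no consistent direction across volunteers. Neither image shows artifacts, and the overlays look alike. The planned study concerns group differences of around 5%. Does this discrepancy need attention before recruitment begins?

No, this is normal scan-rescan variation, and recruitment can go ahead. Noise, slight movement and differences in how voxels sample tissue boundaries commonly shift total volumes by up to about 1%. The lack of a consistent direction also argues against an order effect.

Your 5% target is more than ten times the discrepancy. Sample size will depend almost entirely on variation between people, which is roughly 10% for raw volumes and considerably less after accounting for head size and age. For example, adding 0.4% measurement error to a true standard deviation of 5% raises it to only 5.02%. With that spread, about 17 people per group gives 80% power at a two-sided alpha of 0.05, while a 10% spread needs about 64.

One good T1 per participant is enough, checked at the console so it can be repeated if they move. Keep the protocol, coil and software versions fixed, and include age, sex and intracranial volume in the analysis. Scan the groups interleaved so that any scanner change affects both equally, and save these repeat measurements for your methods section.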